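Dear student,

Anyone using placental alkaline phosphatase to report gene expression in mice would assume that heat and an inhibitor silence the animal's own phosphatases. Yet kidney extracts can stay highly active, through an unidentified enzyme, making a promoter seem to work where it doesn't.

Electrophysiologists place similar trust in Y512A, a mutant of the CLC-0 chloride channel whose slow gate supposedly stays open. It still shuts often, and its brief closures get blamed on the channel's other, faster gate. In both cases, something declared inactive carries on, and its work is credited elsewhere. This brings me to your flies.

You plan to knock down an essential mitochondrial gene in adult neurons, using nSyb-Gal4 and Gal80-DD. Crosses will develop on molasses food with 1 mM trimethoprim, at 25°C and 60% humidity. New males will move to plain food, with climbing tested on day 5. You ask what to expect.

Your counterpart to the silenced enzymes and the disabled gate is the repressed driver. At 25°C, it keeps substantial activity, so developing neurons will experience RNAi. I would expect poor climbing, quite possibly present from eclosion, which you would mistake for rapid adult degeneration.

Kidney background can be measured and long closures discarded, but developmental injury has to be prevented. Trimethoprim alone is insufficient here, and cooling happens to supply much of the missing restraint. Keep the 1 mM drug, rear both experimental and control crosses at 18°C through pupation, and move new adults to plain food at 25°C. Confirm that day-1 climbing matches controls, and examine neuronal mitochondria in larvae and new adults, because normal eclosion and a dark reporter can both conceal leak.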